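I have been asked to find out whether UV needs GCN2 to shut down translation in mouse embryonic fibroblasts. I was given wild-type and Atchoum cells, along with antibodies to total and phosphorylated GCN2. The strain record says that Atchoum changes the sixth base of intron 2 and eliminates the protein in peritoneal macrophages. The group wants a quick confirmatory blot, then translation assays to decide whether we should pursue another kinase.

My conclusion depends on these cells lacking GCN2, and a macrophage blank cannot establish that. A sixth-base change spares the coding exons and may permit some productive splicing. Atchoum fibroblasts do in fact show GCN2 with or without UV, so I should expect total protein in both mutant lanes. If translation still fell, I could end up chasing another kinase while leftover GCN2 was responsible.

I need validated deletion fibroblasts, such as those lacking exon 12. I will leave each of the three genotypes untreated or give it 50 mJ/cm² of UV, allow 30 minutes of recovery, and lyse directly in denaturing buffer. All six samples will go on each of two membranes, one for total and one for phosphorylated GCN2, since missing phosphorylation does not prove missing protein.

The evidence for residual GCN2 is unquantified and leaves its function open. I will estimate the amount by dividing the loading-normalized mutant signal by the wild type's. If Atchoum has a band that the deletion lacks, the translation assays will use the deletion.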